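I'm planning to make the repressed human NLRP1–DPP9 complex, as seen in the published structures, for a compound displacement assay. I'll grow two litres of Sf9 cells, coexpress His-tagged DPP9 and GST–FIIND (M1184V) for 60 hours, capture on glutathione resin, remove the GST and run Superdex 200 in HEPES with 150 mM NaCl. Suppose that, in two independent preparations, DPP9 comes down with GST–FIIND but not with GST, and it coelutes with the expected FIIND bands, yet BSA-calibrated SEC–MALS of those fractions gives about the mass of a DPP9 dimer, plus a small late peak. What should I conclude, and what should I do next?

You would have good evidence that DPP9 binds your FIIND, but not that you have made the repressed complex. That assembly holds one ZU5–UPA unit plus a second, freed UPA on a DPP9 subunit, with the freed fragment's N terminus in the active site. Even one such site should add roughly 50 kDa or more to a dimer of about 200 kDa.

Nonspecific capture is unlikely given the GST control, and failed autoprocessing is unlikely if your bands include both cleavage products. BSA calibration is also an improbable culprit, since MALS mass does not depend on shape. However, a gel cannot distinguish UPA that has been freed from UPA still paired with ZU5.

That matters because your purification selects for GST–ZU5 and whatever it holds. Cleaved FIIND tends to stay together, and M1184V promotes cleavage without ensuring release, so you may have little free UPA, though results on this are mixed across labs. Dimeric GST could retain DPP9 on the resin through two weak contacts, an advantage lost on tag removal. The remaining complex might survive the concentrated preparative run and then separate on reinjection, making the late peak released FIIND. I favour this reading, although that peak could instead be shed ZU5 or leftover GST, with a sparsely occupied complex hidden among bare dimers. Either way, you risk screening compounds against a largely empty pocket.

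Hold off on the assay and on growing more cells. Rerun your existing material on SEC–MALS at the original and the highest practical concentration, collecting both peaks for a gel and identifying the late species by mass spectrometry. Rising mass with concentration, together with both FIIND fragments in the late peak, would support dissociation, while unchanged mass with little FIIND under DPP9 would indicate low occupancy. Either result would justify rebuilding the complex with a separate source of UPA bearing its native N-terminal serine.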